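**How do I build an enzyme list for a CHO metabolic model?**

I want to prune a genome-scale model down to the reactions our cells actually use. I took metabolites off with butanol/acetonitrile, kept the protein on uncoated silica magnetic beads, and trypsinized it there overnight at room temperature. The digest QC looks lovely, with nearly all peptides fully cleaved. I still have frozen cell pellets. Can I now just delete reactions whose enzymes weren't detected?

**Best answer:** Rebuild the protein list first, or you may delete reactions because of your sample prep. That digestion can miss something like one in four or five of the proteins you would see with a hot, rapid one. Your lovely QC offers no protection, as it only grades peptides that made it into the vial. The poorer method can actually have fewer missed cleavages.

Extract your spare pellets as before. For beads holding 100 µg of protein, add 100 µL of rapid digestion buffer (with 5 mM TCEP and 20 mM chloroacetamide) and 10 µg of heat-stable rapid trypsin. Give it 40 minutes at 60 °C and 1,000 rpm. Pull off the supernatant, stop with 50 µL of 2.5% TFA, and desalt.

The gain isn't widely established, so try about four matched replicates of each prep and compare identifications, coverage and CVs. Then map the deeper list onto your model. Even then, an undetected enzyme may be present, so seek transcript or metabolite support before removing its reaction.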